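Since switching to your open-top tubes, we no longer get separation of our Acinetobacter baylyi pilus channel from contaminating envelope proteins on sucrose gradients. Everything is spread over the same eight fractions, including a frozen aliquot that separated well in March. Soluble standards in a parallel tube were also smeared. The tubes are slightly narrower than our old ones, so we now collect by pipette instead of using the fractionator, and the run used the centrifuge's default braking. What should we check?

The smeared standards point to gradient mixing, most likely from pipette collection, then braking.

1. Collect small fractions slowly from the meniscus with a wide-bore tip, or puncture the bottom and collect drops.
2. Use slow acceleration and coast to a stop, at least below about 3,000 rpm.
3. Confirm that the tubes fit your buckets and are filled as specified, since undersized tubes can collapse. Rescale gradient volumes and keep the load below about 3% of the total.

Before using more sample, spin standards in two tubes with the brake off, pipetting one and dripping the other. If both are sharp, braking was probably responsible, while smearing only after pipetting implicates collection. If both smear, check gradient formation by refractometry and return to your old tubes and fractionator.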